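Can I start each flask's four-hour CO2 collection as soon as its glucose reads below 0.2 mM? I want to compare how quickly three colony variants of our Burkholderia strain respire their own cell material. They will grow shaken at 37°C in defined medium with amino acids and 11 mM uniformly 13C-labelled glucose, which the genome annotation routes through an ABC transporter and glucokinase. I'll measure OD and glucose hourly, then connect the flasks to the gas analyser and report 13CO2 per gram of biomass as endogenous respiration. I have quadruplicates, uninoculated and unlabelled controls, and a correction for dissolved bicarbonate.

A reading below 0.2 mM tells me that glucose itself has almost gone from the medium, while the analyser registers labelled CO2 from any source. To call that CO2 endogenous, I need the vanished glucose to have become either cell material or gas already released, with no appreciable labelled food left outside the cells.

The annotated ABC transporter and glucokinase make that seem natural, but they show only that one route is available. Many Burkholderia also oxidise glucose in the periplasm to gluconate and then 2-ketogluconate, which can accumulate in the medium and be consumed later. A shaken culture with 11 mM glucose is a plausible setting for this. A glucose assay would then report exhaustion while millimolar labelled substrate remained, and your four hours would capture its respiration. Colony variants could differ in how much they divert, producing an apparent difference in endogenous rate.

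Would anything already planned reveal this? Uninoculated flasks cover abiotic release, unlabelled cultures establish the natural isotope background, and the bicarbonate correction handles CO2 retained in solution. None distinguishes labelled gluconate from labelled biomass, and quadruplicates would simply repeat the bias. Leftover amino acids contribute little 13CO2 directly because they are unlabelled, though they could sustain growth. That also makes hourly OD ambiguous: a continued rise could reflect either food source, and a plateau could be a pause before the acids are used. I cannot tell whether your strain accumulates them, but the risk bears directly on what you would report.

So I would not start on the glucose reading alone yet. Run one unlabelled pilot of each variant and analyse the supernatant by HPLC for gluconate and 2-ketogluconate, at the glucose threshold and over the following four hours. If both are negligible relative to the carbon respired in all three variants, keep your trigger. If either is substantial, harvest all variants at the threshold, wash them into warm medium without a carbon source, and begin collection after the same short settling interval.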